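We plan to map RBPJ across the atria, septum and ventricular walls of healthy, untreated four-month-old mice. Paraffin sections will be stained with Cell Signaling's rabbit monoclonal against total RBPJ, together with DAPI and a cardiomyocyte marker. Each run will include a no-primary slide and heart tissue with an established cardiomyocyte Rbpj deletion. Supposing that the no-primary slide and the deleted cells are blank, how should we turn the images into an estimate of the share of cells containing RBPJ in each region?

The analysis will treat nuclear staining as evidence that RBPJ is present.

That reading depends on the antibody. The rat monoclonal T6709 leaves resting adult mouse heart almost unstained despite the RBPJ it contains, and stains strongly after injury while total-RBPJ staining hardly moves. Experience with that clone varies among laboratories, so a map based on it would first need a comparison with a total-RBPJ antibody on local resting tissue. Our map already uses the rabbit total-RBPJ antibody, which readily detects the protein at rest in both cardiomyocytes and non-myocytes. The planned controls check its specificity in our hands, and ordinary scoring applies.

1. Accept each staining run once its no-primary slide and deleted cardiomyocytes have been confirmed as blank.
2. Select fields at regular intervals from a random starting point in each region, viewing only DAPI. Exclude folds and torn edges.
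3. Acquire all RBPJ images in a run at the same settings, avoiding saturation.
4. Outline nuclei in the DAPI channel, and assign them to cardiomyocytes or non-myocytes using the marker. Record ambiguous nuclei separately.
5. Measure mean nuclear RBPJ intensity and subtract local background. Set the positivity threshold from the negative controls before opening the coded study images.
6. For each mouse, region and cell class, divide the number of positive nuclei by the number scored. Describe the result as a fraction of nuclei, since many mouse cardiomyocytes have two.
7. Plot each animal's values with the regional means and confidence intervals. Compare regions within animals, treating the mouse as the independent unit.

We will proceed with the rabbit antibody alone and report nuclei above threshold as containing RBPJ.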